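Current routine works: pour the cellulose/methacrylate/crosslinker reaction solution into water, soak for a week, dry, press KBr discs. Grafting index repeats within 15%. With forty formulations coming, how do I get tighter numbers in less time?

First check a drop of reaction solution under a microscope. Even pourable mixtures can contain crosslinked microgel, which water traps in the cellulose and which can supply most of your apparent grafting.

If you see particles, dilute fivefold with your cellulose solvent, centrifuge at about 1,450 g for 10 minutes, and filter the supernatant through a 10 to 16 µm sinter before adding water. These conditions suit DMAc/LiCl, so confirm that your filtrate is clear and the washed pellet shows no cellulose by IR.

For speed and precision, cast thin films and measure them by ATR, since lumps wash slowly and grind unevenly. Spread each solution about 0.5 mm thick on glass, immerse it in water, and punch out several discs. If a filtrate is too dilute to cast, precipitate it and collect a thin mat. Wash each formulation in its own jar on a shaker, changing the water three or four times daily and including an ethanol/water wash if the monomer is poorly water-soluble. Expect one or two days, but confirm on your most crosslinked formulation that further washing changes nothing. Anything that gels too early to spread can be polymerized between plates with a spacer, but gives only total retained polymer.

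Vacuum-dry overnight at 40 to 50 °C and store in a desiccator. Take three spectra per face, and divide the ester carbonyl area near 1725 wavenumbers by the cellulose band near 897. The envelope near 1030 is stronger, but methacrylate also absorbs there. Treat either ratio as a relative index.

Before committing all forty, compare three formulations, separated and unseparated, against your old routine, including independent repeat batches to see whether the scatter comes from the synthesis. If the faces disagree or ATR ranks the same material differently, keep the fast film washing but mill whole films for triplicate KBr discs. Include one reference film in every session to catch drift.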